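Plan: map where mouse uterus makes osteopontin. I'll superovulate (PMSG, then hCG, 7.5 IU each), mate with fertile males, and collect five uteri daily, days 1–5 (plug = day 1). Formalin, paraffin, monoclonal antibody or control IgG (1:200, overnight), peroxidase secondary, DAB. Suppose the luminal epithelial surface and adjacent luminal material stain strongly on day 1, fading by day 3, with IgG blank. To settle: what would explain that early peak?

The tempting explanation is that the preovulatory estrogen rise, amplified by superovulation, induces epithelial osteopontin, which then declines as progesterone takes over. That is plausible, since uterine osteopontin responds to estrogen. However, an antibody shows where a secreted protein has ended up, which need not be where it was made.

The main difficulty is that a mouse uterus on the morning of the plug contains a substantial amount of ejaculate. Osteopontin is produced in the male reproductive tract, occurs in seminal fluid and on sperm, and binds integrins and CD44 on cell surfaces. Mating also draws in leukocytes, which can contribute their own. Semen and this inflammatory debris are largely cleared over the next two days. Deposited protein would therefore lie on the epithelial surface and in the lumen, peak on day 1 and fade by day 3. It could account for the whole pattern, and with every female mated, nothing in the design separates it from uterine secretion.

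Another possibility is background from endogenous peroxidase, or from the secondary antibody binding mouse immunoglobulin in luminal fluid. Either would also stain the control IgG sections, so their being blank argues strongly against both. That control says nothing about which animal made the antigen.

Given the surface and luminal location, the leading explanation is material introduced by mating, particularly seminal osteopontin, although its share relative to estrogen-driven secretion needs a test. The peak should not yet be mapped as uterine production. The useful additions are identically superovulated, unmated females collected at the same time after hCG, and in situ hybridization for Spp1 mRNA on adjacent sections. Comparable staining without mating, together with epithelial transcript, would establish a uterine source. Staining only after mating would indicate deposition or a response to semen, which mating with Spp1-null males would distinguish. Vasectomized males would not settle it, because they still deliver accessory gland fluid.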